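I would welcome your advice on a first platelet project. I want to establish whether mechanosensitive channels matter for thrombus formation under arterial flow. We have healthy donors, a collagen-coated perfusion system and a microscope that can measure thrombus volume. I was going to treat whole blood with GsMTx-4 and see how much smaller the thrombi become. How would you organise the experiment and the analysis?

Thrombus volume in flowing blood depends partly on the ATP-gated channel P2X1, whose antagonist NF449 lowers it by about a third. Your peptide also acts on that channel, cutting its calcium responses by some 40% in washed platelets. A simple treated-versus-vehicle result may therefore exaggerate the role of mechanosensitive channels. I would proceed as follows.

First, test your NF449. Prepare washed platelets with external calcium and 0.32 U/mL apyrase, which keeps P2X1 from desensitising. At 1 µM, the antagonist should abolish the calcium rise evoked by 10 µM α,β-methylene ATP. Both drugs' actions on P2X1 are established in washed cells and carried over to whole blood by inference.

Second, collect blood into PPACK and plan on a shear rate near 1,000 s⁻¹ over collagen, since the design is known to work under those conditions.

Third, and most importantly, make four portions from every donor. Give them vehicle, 2.5 µM GsMTx-4, 1 µM NF449, or both drugs. Match the solvent, incubation and perfusion times, and rotate the order. You will need twice the blood you had planned.

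Fourth, subtract the combination's volume from the NF449 volume and divide by the NF449 volume. This tests for action beyond P2X1. There is less thrombus to inhibit here, but expect a substantial further reduction, which supports a main target other than P2X1.

Fifth, subtract the GsMTx-4 volume from the vehicle volume and divide by the vehicle volume. This is everything the peptide does, at whatever target.

Resist calling the gap between those fractions the off-target component. It is possible, though untested, that mechanosensitive channels help release the ATP that opens P2X1, in which case NF449 would hide some of their true contribution. Neither fraction has been shown to be the better estimate.

Publish both with their denominators, and rest any claim of independence from P2X1 on the combination versus NF449.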